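Two living samples in the same surroundings can behave differently because of where they have just been.

Consider ADH2, a genetic switch used to make proteins in yeast. It works strongly in cells raised on ethanol, but feebly in minimal-medium cultures that reach ethanol by using up their glucose. Possibly those cells have little capacity left for making protein. Knowing the present food is not enough to predict output.

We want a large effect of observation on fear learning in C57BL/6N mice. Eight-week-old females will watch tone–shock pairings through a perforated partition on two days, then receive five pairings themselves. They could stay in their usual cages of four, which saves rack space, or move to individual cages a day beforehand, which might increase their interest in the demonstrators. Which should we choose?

The options differ only in the lead-up to the measurement. A lead-up can establish a condition that lingers, so it has to be judged by the final outcome.

- The yeast's earlier diet matches the observers' housing.
- Ethanol, present either way, matches the shared training.
- Protein output matches learned freezing.

This is a likeness of pattern, and cannot tell us whether solitude helps or harms. For that we need a fact about the closely related C57BL/6J substrain: isolation beginning 24 hours before observation weakens subsequent fear acquisition. Nobody knows why. Individual cages might therefore shrink the very effect they were meant to enlarge.

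Choose the cages of four. Keep membership stable for two to four weeks, reunite observers overnight, and separate them only briefly for procedures. To learn whether C57BL/6N shares the sensitivity, split one batch between the two arrangements, include tone-only controls in each, and test them together.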